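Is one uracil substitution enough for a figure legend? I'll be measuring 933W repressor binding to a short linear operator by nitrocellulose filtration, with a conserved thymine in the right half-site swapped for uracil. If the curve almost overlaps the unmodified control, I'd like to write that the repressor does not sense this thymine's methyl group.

No. This very repressor has an operator position where uracil scarcely changes Kd, yet the bound half-site becomes extremely sensitive to DNase I. Adding the same methyl to cytosine there strengthens binding some fivefold or more.

Titrate C:G and 5-methyl-C:G versions of your position in one session. Distinctly stronger binding with the methyl shows sensitivity that uracil overlooked. To check for a changed complex, one workable option is comparing free and repressor-saturated footprints of the thymine, uracil and methylcytosine DNAs. Meanwhile, write "little net effect on affinity" and leave recognition open.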